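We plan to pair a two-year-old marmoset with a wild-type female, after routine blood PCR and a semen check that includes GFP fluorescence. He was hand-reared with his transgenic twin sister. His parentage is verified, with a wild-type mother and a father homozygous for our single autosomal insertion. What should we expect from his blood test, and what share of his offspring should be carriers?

Some of what you detect may have started in another animal, and a marker that migrates and lasts can make a bystander look like a source. Marmoset twins share blood stem cells, so a non-carrier can test positive in blood. His sperm can even fluoresce without detectable transgene DNA, possibly through protein from his twin's immune cells. Where inheritance is in doubt, that calls for PCR on sperm and blood-depleted fibroblasts.

Your male's inheritance is not in doubt, because a homozygous father gives every offspring a copy. His sister's cells may well contribute to his readings, but they cannot make a false carrier of an obligate one. Expect a positive blood PCR and, from his one inherited copy, transmission to about half his offspring, whatever the fluorescence score. Go ahead with the pairing.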